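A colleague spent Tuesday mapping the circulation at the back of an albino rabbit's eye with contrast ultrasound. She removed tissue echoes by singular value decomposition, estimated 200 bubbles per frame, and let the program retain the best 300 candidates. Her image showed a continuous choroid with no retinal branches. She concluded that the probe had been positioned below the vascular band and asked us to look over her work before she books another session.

The plane could be wrong, since rabbit retinal vessels occupy a horizontal band, but the saved frames should be tested first. The best 300 candidates are simply the brightest, and may include enough clutter and noise to exclude every retinal vessel. An excellent choroid offers no reassurance about that. This mechanism is probable rather than proven.

She should repeat the reconstruction with only the candidate limit disabled. Branches that stand out against the vitreous would show that the software caused the absence.

That image will also contain false positions and should not be measured. For density, she should register the frames, repeat the decomposition, high-pass filter any remaining tissue, and subtract the standard deviation of vitreous intensity from the data. She should then separate the two flow directions, localize without a limit that frames routinely hit, and keep tracks spanning at least 10 consecutive frames. The vitreous should end up almost clear.

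If the retina is still missing, filter losses, positioning, sensitivity and perfusion become the next questions.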